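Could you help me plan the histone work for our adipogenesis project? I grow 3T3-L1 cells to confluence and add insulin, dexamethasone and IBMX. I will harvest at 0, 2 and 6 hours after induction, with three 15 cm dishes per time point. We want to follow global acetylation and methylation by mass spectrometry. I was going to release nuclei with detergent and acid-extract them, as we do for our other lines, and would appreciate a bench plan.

Your intended approach fits this experiment. The thing I look for in any fat project is whether the cells are already filled with lipid. When they are, as with primary mature adipocytes, preparing nuclei can waste much of the histone, and I would homogenize whole cells in 0.33 M sulfuric acid before skimming the oil. Your last harvest is at six hours, days before substantial lipid accumulates. The cells will still resemble fibroblasts, so nuclei should be easy to recover and removing the cytoplasm will improve purity.

Process each dish separately and keep everything cold.

1. Make a buffer containing 15 mM Tris-HCl (pH 7.5), 60 mM KCl, 15 mM NaCl, 5 mM MgCl₂, 1 mM CaCl₂ and 250 mM sucrose. On the day, supplement it with 1 mM DTT, 10 mM sodium butyrate and protease inhibitors.
2. Rinse the monolayer twice with PBS, scrape it and pellet the cells for 5 minutes at 300 × g.
3. Lyse them for 10 minutes in ten pellet volumes of buffer containing 0.2% NP-40.
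4. Bring down the nuclei for 5 minutes at 1,000 × g. Wash them three times without detergent, since NP-40 interferes with mass spectrometry.
5. Add five pellet volumes of 0.2 M sulfuric acid and mix gently for 2 to 4 hours.
6. Spin for 10 minutes at 16,000 × g. Combine three parts supernatant with one part 100% (w/v) trichloroacetic acid and leave it on ice overnight.
7. Spin again, wash the protein twice in chilled acetone, let it dry and take it up in water.

Measure the protein and confirm intact histones by Coomassie staining. Keep the interval from scraping to acid the same for all nine dishes, so that handling differences do not masquerade as changes over time.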